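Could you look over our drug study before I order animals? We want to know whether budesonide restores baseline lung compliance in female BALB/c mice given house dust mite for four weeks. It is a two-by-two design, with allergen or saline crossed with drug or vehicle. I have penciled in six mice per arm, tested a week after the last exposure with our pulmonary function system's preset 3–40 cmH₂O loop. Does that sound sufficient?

Change the maneuver first, because your preset leaves the drug almost nothing to restore. It shows a deficit near 6%, compared with roughly 35% for a full-range loop from degassed lungs. A null result from it would establish neither normal lungs nor drug failure.

1. Run the preset if you like, then degas as the terminal step. Keep the mouse deeply anesthetized, ventilate on pure oxygen for about five minutes, and seal the airway for about five more.
2. Ramp slowly to 40 cmH₂O and return to −10. Check for leaks and retained gas, then use the deflation slope, ΔV/ΔP, at 3–7 cmH₂O as your endpoint in all arms.
3. Move testing to within three days of the last exposure, as about half the deficit is gone by day ten.
4. Pilot the untreated arms to get your own deficit Δ and standard deviation, since my figures come from one laboratory's untreated mice. Order n ≈ 16[SD/(fΔ)]² per arm, where f is the fraction you expect budesonide to reverse. Detecting half reversal takes four times as many mice as complete reversal.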